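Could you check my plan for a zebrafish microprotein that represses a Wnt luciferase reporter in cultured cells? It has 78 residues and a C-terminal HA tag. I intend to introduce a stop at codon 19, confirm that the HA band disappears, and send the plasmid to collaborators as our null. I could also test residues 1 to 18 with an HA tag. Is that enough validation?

No, you need to measure the activity of the very plasmid you will send. In plasmid-expressed Puumala virus NSs, a codon 21 stop eliminates the tagged bands while leaving interferon reporter inhibition at full strength, and the corresponding tagged fragment is inactive. That allele would pass both your checks. Yours might be truly dead, but those checks cannot tell you.

Leave the codon 19 construct as designed, with the rest of the gene in place and nothing attached to the 18 residues. Make a sister plasmid with a stop at codon 2, and check by HA blot that downstream starts yield no shorter protein. Run both on one reporter plate with wild type and empty vector, then repeat from new transfections.

The deciding comparison is between the two stops. If codon 19 represses more than codon 2, it is not null, however inert the tagged fragment looks. If you make that fragment, make an untagged twin too.

Hold the shipment for this assay, and send the codon 19 plasmid as a null only if it matches its sister.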